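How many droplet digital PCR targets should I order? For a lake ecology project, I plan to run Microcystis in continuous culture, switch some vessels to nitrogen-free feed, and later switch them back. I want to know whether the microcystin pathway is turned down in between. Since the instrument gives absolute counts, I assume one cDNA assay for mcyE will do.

Order an assay for each gene in the cluster. However precisely you count mcyE, you learn only about mcyE, and that goes double for a finding of no change.

In one cultured strain deprived of nitrogen, microcystin per cell declines while RNA-seq counts drop for some synthesis genes, show no detectable change for others, and climb for several tailoring and transport genes. Your choice of target could decide your conclusion, and switching vessels or instruments doesn't make a target representative.

Run three switched and three control vessels. At the same hour daily, through withdrawal and recovery, collect RNA, microcystin per cell and a stress indicator such as pigment loss. Make the reverse transcription strand-specific so that antisense RNA isn't counted as message, or send the RNA for stranded sequencing, which covers all the genes at once.

Nobody has tested this full schedule against a leaner one. Until you can show that mcyE follows the other genes and the product in your system, plot every gene separately beside microcystin per cell.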